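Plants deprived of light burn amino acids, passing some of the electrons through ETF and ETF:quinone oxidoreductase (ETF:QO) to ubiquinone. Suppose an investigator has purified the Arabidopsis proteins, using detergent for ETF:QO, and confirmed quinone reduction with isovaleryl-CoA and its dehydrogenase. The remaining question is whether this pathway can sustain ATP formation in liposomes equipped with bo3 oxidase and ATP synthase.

The order of assembly matters. Mix ATP synthase, bo3 oxidase and then ETF:QO with liposomes in 0.5% cholate, and remove the detergent only after all three have incubated together. Although ETF:QO also binds preformed vesicles and transfers electrons there, such addition can depress ATP synthesis from approximately 0.5 µM. The NADH dehydrogenase NDH-2 is tolerated at twice that concentration, making it a misleading precedent. Because the evidence is limited and bacterial, test the plant enzyme by comparing NDH-2/NADH-driven ATP production with ETF:QO incorporated, added afterwards and omitted.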